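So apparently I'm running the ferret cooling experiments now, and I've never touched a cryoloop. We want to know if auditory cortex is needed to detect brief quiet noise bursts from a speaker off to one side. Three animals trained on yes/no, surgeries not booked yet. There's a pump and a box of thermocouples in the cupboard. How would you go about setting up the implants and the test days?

I'd implant loops bilaterally over the middle ectosylvian gyrus, so each ferret provides contralateral, ipsilateral and bilateral comparisons. Ask an experienced lab, such as Jennifer Bizley's at UCL, to help with the first surgery.

- Shape loops from 23 gauge stainless tubing, each with a thermocouple. Before booking surgery, test for leaks and stable temperature on warm agar, pumping ethanol chilled with dry ice.
- Allow about two weeks' recovery, then retrain tethered.
- Hold loops near 8 to 10 °C, settling for five minutes. Verify during surgery that this suppresses deep layers.
- Alternate cooled and sham days, aiming for five or more sessions per condition, with blanks and levels spanning threshold.
- Judge necessity from bilateral versus sham d′, since contralateral cooling might bias reports towards "no" and ipsilateral towards "yes". Evidence is mixed and hearing may differ, so check for opposite false alarm shifts that cancel bilaterally.

Run the pump on sham days too, because its noise can mask quiet bursts and mimic a deficit.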